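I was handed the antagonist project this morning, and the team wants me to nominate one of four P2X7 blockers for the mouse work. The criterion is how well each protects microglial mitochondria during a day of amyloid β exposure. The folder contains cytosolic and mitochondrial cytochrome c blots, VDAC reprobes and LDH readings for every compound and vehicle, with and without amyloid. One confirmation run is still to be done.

My first impulse is to pick the faintest cytosolic band, but that band shows only what was released and stayed inside. Microglia seem to load cytochrome c into microvesicles through P2X7, the very receptor we are blocking. A good blocker might reduce release while trapping the remainder in the cytosol, and I would discard it as useless.

So I need the mitochondrial lanes. Provided VDAC is steady, I'll take m as cytochrome c over VDAC and compute L = 100 × (1 − m_with amyloid/m_without amyloid), pairing each compound with its own compound-only wells. Protection is L(vehicle) − L(compound), with a confidence interval across independent runs.

The export idea rests on little evidence, and drugs may not mimic low receptor expression. In the confirmation run I'll keep all the media, however clean the LDH looks, return floating cells to the harvest after an 800 × g spin, and blot the 10,000 × g pellets for cytochrome c and VDAC. If cytosol and vesicles cannot account for the loss per cell, I'll test the leftover medium and label my ranking as protection against net depletion.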